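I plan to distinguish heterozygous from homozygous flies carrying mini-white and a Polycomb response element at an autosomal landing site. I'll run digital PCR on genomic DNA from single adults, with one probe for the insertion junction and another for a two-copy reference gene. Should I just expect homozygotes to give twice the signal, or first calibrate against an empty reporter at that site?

**Best answer:** Uneven DNA recovery won't matter, because your reference gene corrects for it. Taking a ratio on trust can matter, since a mistaken ratio skews whatever you infer from it. With eye pigment, mini-white homozygotes can far exceed twice the heterozygote value, so assuming a doubling hides pairing-sensitive silencing. Pigment ratios therefore need dividing by those of a same-site empty reporter.

That trap requires an uncertain link between copy number and readout. You are counting the DNA itself, with no expression or pigment production in between, and silencing removes no copies.

Go with the twofold expectation. Call flies heterozygous when the junction/reference ratio is near 0.5, and homozygous when it is near 1.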